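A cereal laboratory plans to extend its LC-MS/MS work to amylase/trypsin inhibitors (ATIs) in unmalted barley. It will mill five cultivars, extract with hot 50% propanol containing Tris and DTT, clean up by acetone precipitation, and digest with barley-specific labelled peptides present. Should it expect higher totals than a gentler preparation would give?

The plan purifies a sample and then treats the purified portion as the whole. Cleanup sorts by physical properties, however, and some of the target may share those of the waste. When soil minerals are washed free of a dense separating salt, part of their carbon goes as well, so extra thoroughness tends to worsen the measurement.

Here, inhibitors could remain in the spent flour or leave with the acetone. Standards added afterwards cannot reveal either loss, and the barley would appear poorer in ATI than it is.

Higher totals therefore cannot be assumed. With wheat, this harsh workflow can recover almost all the protein but less ATI than mild bicarbonate, especially 0.19, 0.53 and WASI, for reasons not yet separated. Even for wheat, laboratories get mixed results. Some barley ATIs extract better in alcohol or urea, so the order could reverse.

Run the planned method alongside a bicarbonate one, in replicate. For the latter, treat 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature, and vacuum-dry the supernatants. Assay the acetone waste, re-extract the residues, and choose according to recovery of each inhibitor.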